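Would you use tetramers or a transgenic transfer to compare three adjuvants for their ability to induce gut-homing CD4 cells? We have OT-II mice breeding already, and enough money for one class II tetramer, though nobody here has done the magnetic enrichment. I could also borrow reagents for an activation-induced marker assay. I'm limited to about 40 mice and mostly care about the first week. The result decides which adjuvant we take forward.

I'd use OT-II transfer for the comparison, then confirm the top two adjuvants in the endogenous repertoire. You already have the mice, and congenically marked donors are easy to find in the first week, when tetramers would depend on an enrichment nobody has practiced.

The main risk is that excess precursors alter differentiation, which could distort the ranking. Transfer about 10,000 naive cells per mouse, holding antigen dose and route constant. Resist going to 50,000 or more to sample earlier, since that can inflate the day 3 α4β7+ fraction in mesenteric nodes, at least with i.p. poly(I:C). Use 24 mice for three adjuvants on days 5 and 7, four per group, plus four antigen-only controls. Split these across two balanced runs, and use low-endotoxin ovalbumin so it doesn't supply its own adjuvant.

Choose the deciding readout beforehand. I'd use donor numbers in small intestinal lamina propria on day 7, supported by α4β7 and CCR9 positive counts in mesenteric nodes. Percentages alone can favor an adjuvant that barely expands cells.

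Spend two remaining mice learning enrichment and ten comparing the finalists on day 7 without transfer. Buy a tetramer for your intended antigen if available. Otherwise, immunize with 2W1S peptide and use its tetramer, since B6 mice have far more precursors for it than for ovalbumin. If the rankings clearly disagree, favor the endogenous result.

I'd reserve the activation-induced marker assay for an antigen with unmapped epitopes, because recent immunization raises background and culture can alter homing receptors.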